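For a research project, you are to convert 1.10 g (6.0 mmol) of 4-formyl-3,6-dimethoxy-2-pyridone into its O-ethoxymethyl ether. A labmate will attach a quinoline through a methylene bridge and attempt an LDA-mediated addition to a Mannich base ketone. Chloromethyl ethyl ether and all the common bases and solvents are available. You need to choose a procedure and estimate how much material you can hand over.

Question 1. Why is the classic choice, silver carbonate in benzene, unsuitable?

Answer. Although it usually directs alkyl halides to a pyridone's oxygen, this pair of reactants gives exclusively the N-isomer. Your labmate's N-protected intermediate would fail to add to the ketone, whereas the O-protected version couples in roughly 60% yield.

Question 2. What should go into the flask?

Answer. Use 20 mL of DMF to dissolve the pyridone, then add 12 mmol of diisopropylethylamine and finally 18 mmol of chloromethyl ethyl ether, handled in a hood as a volatile carcinogen. Include no silver, and stir for three hours at room temperature. Oxygen is preferred by about 4:1 in DMF, while dichloromethane would turn that ratio around.

Question 3. Which product do you hand over, and how much should there be?

Answer. Silica chromatography with 9:1 hexanes/ethyl acetate should provide about 70% of the O-ether, which is 4.2 mmol or roughly 1.0 g. The unwanted isomer's linking methylene carbon is expected at 71–78 ppm. Give your labmate the product whose signal lies near 91 ppm.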